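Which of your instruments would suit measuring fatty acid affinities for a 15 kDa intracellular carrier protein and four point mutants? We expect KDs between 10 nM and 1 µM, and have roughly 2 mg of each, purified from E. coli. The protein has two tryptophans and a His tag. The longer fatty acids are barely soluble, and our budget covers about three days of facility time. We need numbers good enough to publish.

I'd use a fluorescence plate reader for a displacement assay on all five proteins, then ITC to confirm key results. Displacement needs little protein and keeps fatty acid concentrations low, whereas ITC needs concentrations the longer chains may not reach.

1. Before your booking, delipidate the proteins, for example with Lipidex 1000 at 37 °C. These carriers copurify with E. coli fatty acids, which distort affinities. Dialyse into one buffer without detergent or BSA, and measure concentrations by A280.
2. On day one, measure the KD of a probe such as ANS for every variant, since mutations can change probe binding too. Start with 0.5 µM protein and 0 to 50 µM ANS, exciting near 370 nm and reading near 475 nm. Subtract probe-only blanks and correct for inner filter effects.
3. On day two, run twelve-point fatty acid titrations as three independent series, with about 0.2 µM protein if the signal allows and ANS at a few times its KD. Dilute from ethanol stocks in glass, keep ethanol constant at 1% or less, and use low-binding plates. Fit an exact competition model, because ligand depletion makes simple IC50 conversions unreliable at the tight end.
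4. On day three, run ITC on the wild type and the most informative mutant with your most soluble ligand. Start with 10 to 20 µM protein and tenfold more ligand in the syringe, matching solvents exactly. Each small-cell run uses about 0.1 mg, and you should manage six to eight, including blanks. A stoichiometry near one also supports successful delipidation.

If a mutant won't bind ANS, or the longest chains give erratic curves, use ADIFAB, which measures free fatty acid directly and suits nanomolar affinities. Tryptophan titration is a good label-free alternative if a quick trial shows a clear change on binding. I'd avoid SPR and MST here, as small, sticky ligands make both difficult.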